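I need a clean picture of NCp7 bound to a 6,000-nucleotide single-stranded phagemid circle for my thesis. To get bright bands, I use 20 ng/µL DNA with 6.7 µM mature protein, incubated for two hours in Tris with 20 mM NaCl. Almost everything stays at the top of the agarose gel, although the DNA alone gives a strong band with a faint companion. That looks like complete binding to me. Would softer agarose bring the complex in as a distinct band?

Change the reaction first. Your ratio is right: 20 ng/µL is about 60 µM nucleotide, giving one protein per nine nucleotides. However, concentrated DNA, little salt, no magnesium and a long incubation all drive complexes to fuse. The material at the top is probably aggregate, which softer agarose will not turn into single complexes.

Most importantly, set up fresh reactions with both partners twentyfold lower, at 1 ng/µL DNA and about 0.33 µM protein. Bracket that with 0.1–0.6 µM and a blank. Use 100 mM NaCl plus 1 mM magnesium at pH 7.4, and stop after 30 minutes at 37 °C. Check whether the companion band is linear DNA, which aggregates more readily.

Use 1% agarose in 0.5× TBE, 25 cm long, for 17–18 hours at 3 V/cm. Recover brightness with a sensitive stain after the run.

Expect your complex ahead of the naked circle, so leave that region in the photograph. The protein tightens each circle enough to overcome the slowing from added mass and neutralized charge. Atomic force microscopy can confirm that the particles are separate.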